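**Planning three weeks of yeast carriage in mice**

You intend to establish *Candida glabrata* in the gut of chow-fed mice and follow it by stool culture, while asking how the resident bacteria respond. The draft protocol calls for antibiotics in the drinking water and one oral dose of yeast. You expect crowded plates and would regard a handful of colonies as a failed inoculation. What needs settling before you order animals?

Reconsider both the antibiotics and the expectation of crowded plates. The drugs disturb the bacteria you want to study, and they may be unnecessary. One dose can colonize untreated mice for three weeks, at around 10³ colony-forming units (CFU) per gram in the cecum. Results differ between labs for unknown reasons, however, and mice in some lose the yeast within days to two weeks. Check your facility with wild-type yeast in a few cages.

1. Keep acclimated, eight-week-old mice under filter tops on standard chow and plain water. Carriage is known in group-housed C57BL/6J females given ATCC 2001-background yeast, although that pairing is no guarantee.
2. Gavage 10⁸ viable cells on day 0, and give buffered saline to controls in separate cages.
3. Take stool from each animal on days 1, 3, 7, 10, 14, 17 and 21. The first positives may only be the dose passing through.
4. Weigh, homogenize and plate samples on chromogenic Candida agar, always including undiluted homogenate. Add the cecum on day 21.
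5. Calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × grams of sample). Plating 0.1 mL from 50 mg in 1 mL gives a detection limit of 200 CFU/g, so a working model may yield just five colonies. Use less buffer or extra plates when colonies are scarce.
6. Record the fraction of mice positive as well as log CFU/g.

If the yeast disappears despite a viable dose and sensitive plating, accept that the mice cleared it. Ampicillin at 1 mg/mL in the water is then the first thing to try, at the cost of an intact microbiota. Commit to the untreated experiment once most pilot mice level off and stay positive on day 21, with controls negative.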